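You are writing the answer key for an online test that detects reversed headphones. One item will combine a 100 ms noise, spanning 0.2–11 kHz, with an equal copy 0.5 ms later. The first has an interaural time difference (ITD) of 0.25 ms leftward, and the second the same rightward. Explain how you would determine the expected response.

Model answer: Overlapping copies interfere, making the cues vary with frequency and time. Sampling one region of a varying cue, or averaging moments that an observer weights unequally, can give the wrong sign.

Here, long-term phase is neutral and 500–750 Hz levels favor the right. A key based on these would tend to reject people wearing their headphones correctly.

The lag wins when level differences agree across frequency, as when delay D equals ITD magnitude T. When they alternate, listeners mostly hear the lead. The overlap supports this, plausibly because ITDs count most during rising within-band envelopes. I would therefore compare the left gain, 2|cos(πf(D+T))|, with the right, 2|cos(πf(D−T))|, at every frequency f. The right is stronger near 670 Hz and the left near 1.3 kHz, and the alternation continues, so the key should say left.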